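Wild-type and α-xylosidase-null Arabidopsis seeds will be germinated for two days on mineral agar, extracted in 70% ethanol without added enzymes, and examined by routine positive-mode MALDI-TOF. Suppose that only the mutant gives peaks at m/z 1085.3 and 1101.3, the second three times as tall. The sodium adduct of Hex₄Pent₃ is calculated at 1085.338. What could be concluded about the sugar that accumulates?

Model answer: One might fear that the preparation digests wall polymer into fragments, but it uses ethanol and no added glycanase. The real limitation is that identity rests on location along a single axis. Different changes can move a molecule equally far, so a mixture reads as one anticipated substance. On a gel, for instance, intact DNA that folds in carried-over salt can keep pace with a shorter strand and be scored as cleaved.

Here the two changes are replacing sodium with potassium, which gives 1101.312, and adding oxygen, which gives 1101.333. This instrument merges them. Potassium from the agar makes the first plausible without excluding the second. Adding the peaks together could overstate the unmodified sugar and conceal a principal product.

Because free xyloglucan oligosaccharides in such seeds can be extensively oxidized, the conclusion must stay narrow. The mutant accumulates material giving a putative Hex₄Pent₃ sodium adduct, while 1101 represents its potassium adduct, the oxidized sodium adduct, or both. To decide, use high-resolution negative-mode LC-MS/MS. A difference due only to metal vanishes, leaving 1061.341, whereas oxidation preserves a 15.995 Da gap and gives 1077.336. Fragment that ion and look for 941: losing 136 Da instead of 120 locates the oxygen on the reducing-end hexose.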